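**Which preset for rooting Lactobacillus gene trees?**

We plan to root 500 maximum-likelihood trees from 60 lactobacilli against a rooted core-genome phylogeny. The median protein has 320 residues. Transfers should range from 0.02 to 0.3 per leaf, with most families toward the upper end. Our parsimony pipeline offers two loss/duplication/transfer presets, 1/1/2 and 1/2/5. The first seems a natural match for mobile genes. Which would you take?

**Best answer**

You are treating a penalty as an estimate of how often something happens, when you need it to discriminate between candidate answers. Making a versatile event nearly free may let every candidate account for the data.

That is only a proposed explanation, but the practical finding is clear in simulated prokaryotic families: dearer transfers give better roots, even where transfer is very frequent. Your first preset would misplace more roots, and so reverse more ancestor-descendant relationships. In your most mobile families, either preset will tend to put the root too far out toward the tips.

Take 1/2/5, which also beats the customary 1/2/3, but apply it selectively. Begin by rooting all the trees with minimal ancestor deviation (MAD), then reconcile them and divide each transfer count by the number of leaves. Use the 1/2/5 root up to roughly 0.05, stretching to 0.1 only for nearly error-free trees. For everything else, which will be most of your collection, retain the MAD root.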